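Someone testing biodegradability would naturally assume that carbon vanishing from a sludge bottle's liquid had been consumed. I read that much of a polymer can vanish without being metabolised, probably because fragments cling to solids and glass. Oxygen consumption gives a more honest figure.

Nanotube chemists have similar trouble when they burn off a polyamine coating and weigh the loss. The coated tubes probably burn as well, so even subtracting a bare-tube blank leaves too much apparent polymer. Nitrogen analysis singles it out. Each time, an inclusive total has been given one contributor's name.

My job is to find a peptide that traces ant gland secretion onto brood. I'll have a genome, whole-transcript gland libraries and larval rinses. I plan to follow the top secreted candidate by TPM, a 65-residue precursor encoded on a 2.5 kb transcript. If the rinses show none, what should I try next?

I'd be tempted to pool more larvae, but my choice rests on an inclusive total too. TPM is my vanished carbon or lost weight, and a disproportionate share of UTR reads could be swelling it. I could conclude that workers don't anoint brood when they simply make little of my marker.

The resemblance is only in the bookkeeping. Why some peptide genes have crowded 3′ UTRs and sparse coding coverage is unknown, and I need no second assay to see it, because reads have positions. I'll plot this gene's coverage, then rank every candidate by aligned bases per base of coding sequence. If mine falls, I'll switch to a leader with a well-covered mature region, and confirm it in the secretion before rinsing more larvae.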